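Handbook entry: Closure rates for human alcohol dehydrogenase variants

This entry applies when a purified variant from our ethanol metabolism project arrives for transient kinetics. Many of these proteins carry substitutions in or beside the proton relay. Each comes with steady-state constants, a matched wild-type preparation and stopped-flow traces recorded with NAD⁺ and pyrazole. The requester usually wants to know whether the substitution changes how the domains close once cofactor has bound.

A step that occurs before a trapping ligand binds has the same rate constants whichever ligand follows. Later steps can differ, and saturation cannot speed those that are first-order. A relay variant's pyrazole plateau may therefore reflect slow proton loss, however clean the traces look.

1. Prepare pyrazole, trifluoroethanol and caprate. This choice matters most, because the first needs deprotonation and adduct formation, the second needs only deprotonation, and the third needs neither.

2. Set excitation to 295 nm and collect 320–340 nm emission, because tryptophan quenching responds to closure.

3. Load enzyme opposite NAD⁺ (A) plus trap (L), and vary both to define saturation. Try 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol, adjusting for the isoenzyme. Repeat everything with wild type as the reference.

4. Find the limiting rate from k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). To avoid overfitting, remove an undetermined K_ia term, and switch to a hyperbola when trap concentration makes no difference.

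5. Tabulate k_lim and k_lim/K_A relative to wild type. A large deficit unique to one trap points to its chemistry. Agreement among traps means the pyrazole assay suffices.

6. Track proton release with 10 µM phenol red at 559 nm, in nearly unbuffered sodium sulfate under nitrogen to exclude carbon dioxide. Suspect ternary-complex deprotonation when the slow trap's rate matches this signal and rises with pH.

7. Fit all the fastest trap's progress curves together by numerical integration, assigning each enzyme species its own fluorescence factor. This separates closing from reopening, which k_lim alone cannot do.

8. Discard models that demand very different closure constants for different traps. A single trap can fit equally well with the slow step before or after binding.

9. Check the implied dissociation constants against the steady-state values, since the procedure's support comes from only one mutant. Report model-dependent estimates, noting that binding after closure is assumed and the fastest trap may still contribute some delay.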